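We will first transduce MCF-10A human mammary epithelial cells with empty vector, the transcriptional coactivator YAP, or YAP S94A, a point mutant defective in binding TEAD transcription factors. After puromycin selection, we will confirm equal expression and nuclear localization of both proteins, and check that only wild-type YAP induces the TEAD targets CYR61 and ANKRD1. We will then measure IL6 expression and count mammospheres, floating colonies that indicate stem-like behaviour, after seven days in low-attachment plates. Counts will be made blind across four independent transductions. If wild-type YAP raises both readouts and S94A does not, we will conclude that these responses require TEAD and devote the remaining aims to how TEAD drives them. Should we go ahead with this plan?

The conclusion rests on what S94A takes away from YAP. If the mutant were unstable or stuck in the cytoplasm, its failure would say little, but expression and nuclear localization are both being checked. Loss of CYR61 and ANKRD1 induction will also show that its TEAD activity really is impaired.

Selection could leave unrepresentative cells, although four independent transductions with a selected vector control make a chance founder effect unlikely. In the low-attachment plates, clumping or better survival could raise sphere counts without any change in stemness. That limits what the spheres mean, but it does not undo a comparison asking what the sphere response depends on, and blind counting handles observer bias.

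What else might disappear along with TEAD binding? Serine 94 lies in an exposed interaction region of a largely disordered protein with many partners. Changing it could also weaken binding to another transcription factor that uses the same surface. Suppose such a factor drove IL6 and sphere formation. The mutant would still be abundant and nuclear, would fail to induce both TEAD targets, and would fail in both readouts. Every result would match the prediction even though TEAD was dispensable. The two readouts would not be independent confirmation either, since secreted IL6 can itself promote spheres.

So the controls establish that TEAD binding is lost, without establishing that this particular loss causes the phenotype. TEAD remains the likeliest explanation to me, but the alternative is credible, especially for IL6, which responds to many transcription factors. Separating them requires disturbing TEAD while leaving YAP intact.

I would run the experiment with one addition before committing the remaining aims. Deplete TEAD1 through TEAD4 in cells expressing wild-type YAP, using two independent reagent sets, with suppression of CYR61 and ANKRD1 showing that depletion worked. If IL6 and spheres both fall in otherwise viable cells, pursue TEAD. If either persists, the S94A result points towards another partner for that response.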